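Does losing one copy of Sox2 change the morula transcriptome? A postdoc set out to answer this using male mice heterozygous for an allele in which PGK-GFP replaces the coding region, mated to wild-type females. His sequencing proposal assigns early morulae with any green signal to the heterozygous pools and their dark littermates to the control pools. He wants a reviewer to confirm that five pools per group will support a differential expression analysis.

Replication cannot rescue this comparison until the groups reflect genotype. A PGK cassette can follow the timing of its host gene, becoming visible around eight cells at Pou5f1 but staying weak until the blastocyst stage at Sox2. Most of his carrier morulae will therefore probably enter the control pools.

If d is the fraction of carriers detected, the green fraction is 0.5 × d, and the carrier share of the dark pool is (1 − d)/(2 − d). With d near zero, he gets hardly any green embryos, and about half his controls are heterozygous. Real expression differences would be diluted.

For a morula experiment, he should prepare embryos individually and establish each genotype molecularly before grouping the data. If a later stage answers his question, he can sort around embryonic day 4.5 and confirm that about half are green. Because the timing evidence is qualitative, he should first follow some embryos beside noncarriers and genotype them to measure d. The number of pools can be settled after that.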